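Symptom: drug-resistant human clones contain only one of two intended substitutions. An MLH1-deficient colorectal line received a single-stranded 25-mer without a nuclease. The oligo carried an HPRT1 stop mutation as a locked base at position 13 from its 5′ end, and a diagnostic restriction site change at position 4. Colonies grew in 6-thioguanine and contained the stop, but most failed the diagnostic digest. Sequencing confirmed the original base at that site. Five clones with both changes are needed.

Blaming faulty synthesis and reordering the same oligo would probably reproduce the failure. The likely cause is an endonuclease that cuts the annealed oligo between the two changes, discarding the outer one while the selected one survives.

Remedy:

1. Make linkages 4–5, 5–6 and 6–7 phosphorothioate. The block must begin at the outer change and run towards the selected one. Shifting it inward leaves cleavable bonds in the gap, and capping the 5′ end cannot stop an internal cut.
2. Keep position 4 as ordinary DNA, position 13 locked and all other linkages phosphodiester.
3. Transfect old and new designs in parallel, plating generously because a 5′ mismatch lowers yield.
4. For each, multiply resistant colonies per cell by the fraction carrying both changes, and use the design with the larger product.
5. If that fraction is at least 70%, sequence ten colonies for a 95% chance of obtaining five.

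Support comes from one mutation position at a mouse reporter, so let your pilot establish the rate in human cells.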